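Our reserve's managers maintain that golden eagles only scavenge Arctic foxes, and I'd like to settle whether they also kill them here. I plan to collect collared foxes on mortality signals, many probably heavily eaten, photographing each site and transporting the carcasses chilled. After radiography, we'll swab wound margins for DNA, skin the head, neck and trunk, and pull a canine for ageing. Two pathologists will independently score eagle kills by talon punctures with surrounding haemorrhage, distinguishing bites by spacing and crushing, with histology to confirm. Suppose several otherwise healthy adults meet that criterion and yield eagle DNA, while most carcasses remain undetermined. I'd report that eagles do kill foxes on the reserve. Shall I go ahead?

The managers say eagles only scavenge, so we need just a few secure kills to contradict them. The question is whether a scavenged fox could meet our criterion.

Eagle DNA alone would not separate the two, since a feeding bird leaves it either way, and talons can puncture a carcass too. The distinction rests on haemorrhage around the punctures, which points to working circulation when the wound was made. Blood pooling after death or seepage following freezing and thawing can stain tissue, but bleeding centred on talon tracks and confirmed by histology is hard to produce that way. Chilled transport also avoids adding freezing damage.

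Could another predator have killed the fox before an eagle arrived? Then we would expect the bleeding to surround bites, and two pathologists are checking spacing and crushing with the skin removed. Feeding might erase those bites, but it would not give later talon marks a convincing vital reaction. An eagle might also have seized a fox already dying, but radiography should reveal shot or major trauma, and several otherwise healthy adults make that a strained explanation for every case.

Then we have the undetermined majority. Readable carcasses may differ from heavily eaten ones in cause of death, and collared foxes may differ from uncollared ones. Those differences would matter if we were estimating the share of deaths due to eagles or their effect on the population. For our claim, lost evidence mainly hides kills, and it takes nothing away from the cases we can diagnose.

I would go ahead as planned. With several cases showing talon wounds inflicted in life, supported by eagle DNA, the risk of mistaking scavenging for predation is low, and I would be confident reporting that eagles do kill foxes on the reserve.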